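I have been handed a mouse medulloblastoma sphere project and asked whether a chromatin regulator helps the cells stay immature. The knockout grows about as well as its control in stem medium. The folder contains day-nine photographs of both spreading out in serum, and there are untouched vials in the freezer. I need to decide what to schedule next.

Cells that resist serum can be so rare that they become visible only after the majority flatten and die back. My day-nine pictures could therefore miss a large difference. I will keep fresh flasks in serum for at least four to five weeks, retain floating cells at feeds, and count newly formed spheres. I will analyze spheres apart from attached cells, since attached controls might silence the regulator. This reasoning comes from limited H3K27M glioma evidence, so I need a control pilot to learn whether these mouse cells regrow spheres at all.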